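Someone sorting heart fibroblasts with an activation reporter would naturally take the dark cells to be inactive. Shortly after a mouse heart attack, though, most activated cells are still dark, probably because fluorescence trails the activation protein.

Embryologists likewise expect TgHoxa3-Cre mice to label all of hindbrain segments five and six. The rear of six is left out, so its descendants appear to originate elsewhere. In each case, an uneven label creates false negatives.

**Exercise**

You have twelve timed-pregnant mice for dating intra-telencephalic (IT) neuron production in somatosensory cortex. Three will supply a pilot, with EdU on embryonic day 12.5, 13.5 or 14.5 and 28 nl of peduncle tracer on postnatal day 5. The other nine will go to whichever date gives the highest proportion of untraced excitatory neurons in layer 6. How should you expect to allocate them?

**Solution**

The rule treats untraced neurons as the sorter treats dark fibroblasts, and day 12.5 is the neglected end of the segment. Small peduncle injections mostly label day 13.5 neurons, leaving the earlier cohort almost blank. You could spend nine litters on cells that lack callosal label too, and wrongly report that IT neurons come first.

Change the pilot before allocating anything. Identify IT neurons by saturating the corpus callosum on postnatal day 5, ahead of pruning, with 0.5% fluorescent cholera toxin B at two sites, about 460 nl each. Count traced cells contralaterally on day 10. Reserve litters for embryonic day 14.5, which supplies about half of layer 6 IT neurons.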